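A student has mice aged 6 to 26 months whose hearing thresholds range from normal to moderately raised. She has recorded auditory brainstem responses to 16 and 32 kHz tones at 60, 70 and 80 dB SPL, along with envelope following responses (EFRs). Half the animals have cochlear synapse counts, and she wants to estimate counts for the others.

**What would most people try first?**
They would use wave 1 amplitude at 80 dB SPL to minimize outer hair cell effects.

**What should she do instead?**
She should fit synapses = b0 + b1 × amplitude at 60 dB SPL. For broad loss, this predicts better than 80 dB or growth slopes, even when thresholds vary. Evidence covers one strain, so she should compare levels on held-out animals.

**If her EFR beats the 80 dB amplitude, is it the better test?**
Not necessarily. At 60 dB, wave 1 roughly matches the best EFR.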